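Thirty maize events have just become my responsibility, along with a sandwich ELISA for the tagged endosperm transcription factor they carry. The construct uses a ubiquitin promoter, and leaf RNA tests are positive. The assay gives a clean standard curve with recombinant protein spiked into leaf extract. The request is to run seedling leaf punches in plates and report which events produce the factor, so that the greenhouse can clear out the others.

That curve shows I can measure protein present in an extract. It cannot tell me whether a living leaf lets this factor accumulate. Leaves could degrade it continuously while endosperm keeps it, and I would be sending useful events to the compost. Inhibitors in the extraction buffer would arrive too late.

I will ask the greenhouse to hold any leaf-negative events through grain filling. For a few events, I will assay endosperm from transgene-positive kernels at the peak of native expression, alongside leaves. Each tissue needs its own nontransgenic blank and spiked standards. Then I can compare all thirty at the same number of days after pollination. The precedent for this is slim, so if leaves give reliable readings, I will use the punches.

Meanwhile, I can split living leaf protoplasts from a negative event between 50 µM MG132 and DMSO, lysing at zero, two and four hours. Signal rising only with MG132 would implicate the proteasome. Whether the tagged factor is active will need its own test against an untagged version.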